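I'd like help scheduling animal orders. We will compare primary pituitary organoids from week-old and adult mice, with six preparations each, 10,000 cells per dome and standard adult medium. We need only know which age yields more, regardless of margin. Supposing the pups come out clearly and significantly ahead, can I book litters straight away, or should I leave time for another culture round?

You're ranking unlike samples under conditions designed for one, which can make the other look worse than it is. An antibody can likewise seem inactive against a mouse protein merely because an ice-cold incubation, adequate for the human version, allows too little binding.

Adult medium does suppress neonatal organoid formation. Reducing its factors to RSPO1, EGF, p38 inhibitor and cholera toxin boosts pups greatly without detectably changing adults, so a tie or a fold difference in your medium would mislead.

To spoil your decision, though, the handicap would have to produce the wrong winner. In the outcome you describe, the handicapped group wins anyway, and relieving it would only widen a margin you don't need. Given that result, skip the extra round and book the litters.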